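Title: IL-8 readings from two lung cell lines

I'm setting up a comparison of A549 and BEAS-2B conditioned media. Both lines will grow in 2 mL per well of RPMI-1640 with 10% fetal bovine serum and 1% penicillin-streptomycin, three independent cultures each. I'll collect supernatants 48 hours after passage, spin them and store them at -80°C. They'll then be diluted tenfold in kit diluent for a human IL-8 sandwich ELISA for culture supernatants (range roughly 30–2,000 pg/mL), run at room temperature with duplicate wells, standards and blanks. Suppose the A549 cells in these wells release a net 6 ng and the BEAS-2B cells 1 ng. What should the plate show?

The 10% fetal bovine serum stands out, because BEAS-2B cells are often grown without serum, and serum can shift their phenotype and cytokine output. Here, though, you have specified the net amounts released in this medium, so any effect on secretion is already included in the 6 ng and 1 ng.

To change the readings, serum would have to add signal or interfere with detection. After your tenfold dilution it is only 1%, equal in both groups, and kits for culture supernatants are designed for this kind of medium. Any bovine IL-8 would need both to cross-react with the antibody pair and to be present at roughly 1 ng/mL or more in the neat serum to add even 10 pg/mL. That is unlikely, so the straightforward calculation holds.

For A549, 6 ng in 2 mL is 3,000 pg/mL, which becomes **about 300 pg/mL on the plate**. For BEAS-2B, 1 ng in 2 mL is 500 pg/mL, which becomes **about 50 pg/mL on the plate**.

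Both fall within the 30–2,000 pg/mL range. The A549 wells should develop clear color, comfortably inside the standard curve, while the BEAS-2B wells should be faint, a little above the lowest standard. Duplicates should agree closely, with somewhat more relative scatter at the low end. The raw absorbances need not differ by exactly sixfold, because they include background and the curve is not perfectly linear.

Read the concentrations from a four-parameter fit, average the duplicates for each culture and multiply by ten. You should recover about 3 ng/mL for A549 and 0.5 ng/mL for BEAS-2B, a sixfold difference.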